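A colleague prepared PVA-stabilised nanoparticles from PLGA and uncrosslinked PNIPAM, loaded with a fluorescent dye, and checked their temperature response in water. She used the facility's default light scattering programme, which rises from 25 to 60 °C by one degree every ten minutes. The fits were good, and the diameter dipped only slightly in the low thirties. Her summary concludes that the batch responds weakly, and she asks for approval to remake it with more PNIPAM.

Reformulation should wait until this batch has been heated quickly. Her programme ran at 0.1 °C/min, and the hot size of such blends depends on how fast they cross the transition. At that pace, a possible reduction of around half can almost vanish. Longer holds are unlikely to reveal it.

She should keep the existing curve as an estimate of the transition temperature and load another aliquot at the same concentration. It needs five readings at 25 °C, an uninterrupted rise to 60 °C at 10 °C/min or above, about 30 seconds to settle, and five further readings once stable. She should then confirm recovery at 25 °C and repeat for three to five cycles.

Her revised summary should give 100 × (1 − hot diameter/cold diameter), together with the achieved rate, distribution weighting, medium and time spent hot. Any later test in PBS should be read promptly, as salt can drive hours of aggregation.

Her conclusion may survive, since some blends low in PVA barely shrink even after a jump. The present data cannot settle that.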